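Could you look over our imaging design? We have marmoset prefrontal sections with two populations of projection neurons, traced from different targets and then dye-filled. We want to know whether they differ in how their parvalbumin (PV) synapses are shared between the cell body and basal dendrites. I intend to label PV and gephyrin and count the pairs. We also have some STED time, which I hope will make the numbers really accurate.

Change the counting rule before spending that time, because sharper images cannot recover synapses your definition excludes. Judging from mice, gephyrin could overlook one somatic PV synapse in every three to five, but just one dendritic synapse in ten. Both populations would seem more dendritically innervated than they are, perhaps unequally. Support for those figures is narrow, so test your marmoset tissue directly.

1. Combine the dye and PV with VGAT and GABA-A receptor α1. Try γ2 if the populations differ in subunit composition.
2. Score touching, VGAT-positive PV boutons that face receptor puncta on the traced cell. Begin with a maximum 3D edge separation of 0.15 µm, and keep qualifying boutons whatever their gephyrin status.
3. Offset the receptor channel to estimate coincidental pairs, and deduct those.
4. Identify some synapses without using receptor labeling, ideally ultrastructurally. Find the proportion your rule recovers on somata and on dendrites in each population, and divide the corresponding counts by it.
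5. Present all contacts beside confirmed ones, and check that any population difference survives reasonable changes in punctum thresholds.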